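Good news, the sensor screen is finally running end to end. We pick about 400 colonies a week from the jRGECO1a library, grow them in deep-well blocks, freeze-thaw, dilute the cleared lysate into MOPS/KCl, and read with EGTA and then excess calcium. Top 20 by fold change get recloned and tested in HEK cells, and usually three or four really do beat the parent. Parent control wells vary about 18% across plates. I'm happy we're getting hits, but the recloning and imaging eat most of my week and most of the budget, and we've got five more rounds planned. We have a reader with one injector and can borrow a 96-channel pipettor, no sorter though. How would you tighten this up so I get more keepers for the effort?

I'd add a cheap retest before recloning. With 18% variation and one measurement each, many of your top 20 are probably lucky wells. Regrow the best 40 in triplicate at scattered positions, sequence those that hold up to remove parents and duplicates, and take only six to eight into HEK cells.

In the primary screen, normalize to six to eight parent wells on each plate and subtract an empty-vector lysate blank. Read EGTA and calcium in the same well using the injector, and borrow the pipettor for the lysate transfers. Set a minimum calcium-bound brightness, perhaps a third of the parent's, because dim clones give huge ratios from a noisy denominator. Keep growth and maturation times fixed too.

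Your buffer also lacks the magnesium present in cytosol. It binds calmodulin and can raise the calcium-free baseline of GCaMPs by different amounts in different mutants, so screening without it can misrank them. jRGECO1a may or may not behave the same way.

In the retest, add CaEGTA buffers at roughly 50, 150 and 500 nM free calcium, all at pH 7.2. Cells don't go from zero to saturation, so a variant can win on fold change and still have the wrong affinity. Check that your calcium addition doesn't shift the pH, since binding to EGTA releases protons.

For the first round, run your previously imaged clones through this retest, with and without 1 mM free magnesium, to see which measure predicts the HEK winners and how hard you can cut. If magnesium helps, include it in both screen and retest, and revisit earlier near misses. If recloning still dominates, move the next library into a dual bacterial and mammalian expression vector, and build it by recombining your confirmed hits.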